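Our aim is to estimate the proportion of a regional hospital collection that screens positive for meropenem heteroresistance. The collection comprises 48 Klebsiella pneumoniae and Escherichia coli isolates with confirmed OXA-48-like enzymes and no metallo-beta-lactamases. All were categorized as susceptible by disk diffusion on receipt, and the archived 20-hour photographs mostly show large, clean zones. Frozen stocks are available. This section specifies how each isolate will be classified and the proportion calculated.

The photographs stop at 20 hours, and these are OXA-48-like producers, whose surviving subpopulations may take until about 40 hours to form visible colonies. Counting clean photographs as negatives could understate the proportion. Those isolates will be considered undetermined, and the whole collection will be retested.

1. We will inoculate Mueller–Hinton agar and apply one disk of 10 µg meropenem and one of 10 µg meropenem with 5 µg avibactam. Every run will include a susceptible strain.
2. After 18–20 hours at 37 °C, we will measure zones, count colonies within them and take new photographs. Only these diameters will determine susceptibility categories. No negative screening calls will be made yet.
3. The same plates, control included, will continue incubating to a total of 40 hours. Each will be examined beside its photograph to catch sparse new colonies.
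4. A run will be accepted only if the control zone is still empty, which weighs against meropenem decay as the sole cause of late growth. Other runs will be repeated.
5. Colonies around meropenem with none around the combination will be taken to suggest enzyme-dependent growth. We will judge this by colonies, because the diameters may barely differ.
6. Isolates with discrete, same-species colonies in the meropenem zone at either reading will be positive. Those clear at 40 hours will be screen-negative. Any without a zone will be listed separately as resistant.
7. The proportion will be positives divided by the sum of positives and screen-negatives. We will report incubation time, time of first appearance and, separately, carbapenemase status.
8. Confirmation will use population analysis profiling and the minimum inhibitory concentrations of colonies and parents. It will follow promptly, since resistance can fade without the drug.

Support for the 40-hour endpoint is thin, and local enzymatic destruction of meropenem may contribute to late colonies. Subpopulations below roughly one in 100,000 cells may be missed, so a negative screen will neither exclude heteroresistance nor predict successful treatment.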